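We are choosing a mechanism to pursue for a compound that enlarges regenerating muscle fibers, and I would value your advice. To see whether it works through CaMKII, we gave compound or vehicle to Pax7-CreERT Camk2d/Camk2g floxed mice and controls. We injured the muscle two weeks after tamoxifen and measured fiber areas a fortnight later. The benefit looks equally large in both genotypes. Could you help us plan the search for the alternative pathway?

Hold off on that search, because you have not yet excluded CaMKII. Your inference requires the kinase to have been absent, yet nondividing satellite cells can keep it for upward of three months after recombination. The compound may have acted on that reserve, and a longer delay would not dependably remove it.

Repeat the test in muscle that has already regenerated once. Following tamoxifen, injure all animals without giving compound, and leave them for eight weeks. Proliferation should thin out the stored protein while knockout nuclei populate the new fibers. Next, prepare myoblasts from the repaired muscles of mice set aside for this purpose, and verify by immunoblot against controls that CaMKII has disappeared. Do not skip this, since the approach rests on limited evidence. Take baseline fiber areas and Pax7-positive cell counts as well.

Then reinjure that muscle, randomize each genotype to compound or vehicle, and measure areas on day 14. Estimate the genotype-by-treatment interaction with its confidence interval. If the benefit clearly survives confirmed depletion, looking for another pathway is justified.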